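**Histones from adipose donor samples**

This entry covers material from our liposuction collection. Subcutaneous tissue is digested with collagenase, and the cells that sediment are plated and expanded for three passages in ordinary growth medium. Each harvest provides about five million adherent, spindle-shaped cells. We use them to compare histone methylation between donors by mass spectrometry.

Nuclear isolation can waste histones in mature, fat-filled adipocytes, which are better homogenized directly in acid. These cultures, however, are undifferentiated stromal cells. They have substantial cytoplasm and no large fat droplet, so use the standard nuclear preparation.

1. Wash the harvest in cold phosphate-buffered saline to remove serum proteins.
2. Swell the cells for 30 minutes in ice-cold hypotonic buffer with protease inhibitors, then Dounce them. Confirm by microscopy that nuclei are free, since unbroken cells carry cytoplasm forward.
3. Pellet the nuclei at 10,000 × g for 10 minutes at 4°C. Discard the supernatant to remove soluble cytoplasmic protein.
4. Resuspend in 400 µL of 0.2 M sulfuric acid and rotate for 2 hours in the cold to dissolve the histones.
5. Remove debris at 16,000 × g for 10 minutes, keeping the liquid.
6. Concentrate the histones by precipitation with 25% trichloroacetic acid, and wash with cold acetone to remove residual acid.
7. Inspect an aliquot on a gel to catch degradation before submission.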